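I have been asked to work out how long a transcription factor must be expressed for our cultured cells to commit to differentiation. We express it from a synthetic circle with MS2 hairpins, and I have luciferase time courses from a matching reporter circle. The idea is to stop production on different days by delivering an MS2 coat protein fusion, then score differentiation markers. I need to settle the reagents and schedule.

A hasty experiment could suggest early commitment simply because production never stopped. YTHDF2 looks natural for circles, but might leave over half the output. I will try CNOT7 and DCP1A, which can leave a tenth or less even on RNA without ends. Their enzymatic roles should not decide this, since inactive CNOT7 also represses. That evidence is narrow, so I will first divide reference-normalized luciferase with each fusion by its neutral-fusion value in our cells. I will schedule around the measured onset and check residual transcription factor, because shutoff may be incomplete.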